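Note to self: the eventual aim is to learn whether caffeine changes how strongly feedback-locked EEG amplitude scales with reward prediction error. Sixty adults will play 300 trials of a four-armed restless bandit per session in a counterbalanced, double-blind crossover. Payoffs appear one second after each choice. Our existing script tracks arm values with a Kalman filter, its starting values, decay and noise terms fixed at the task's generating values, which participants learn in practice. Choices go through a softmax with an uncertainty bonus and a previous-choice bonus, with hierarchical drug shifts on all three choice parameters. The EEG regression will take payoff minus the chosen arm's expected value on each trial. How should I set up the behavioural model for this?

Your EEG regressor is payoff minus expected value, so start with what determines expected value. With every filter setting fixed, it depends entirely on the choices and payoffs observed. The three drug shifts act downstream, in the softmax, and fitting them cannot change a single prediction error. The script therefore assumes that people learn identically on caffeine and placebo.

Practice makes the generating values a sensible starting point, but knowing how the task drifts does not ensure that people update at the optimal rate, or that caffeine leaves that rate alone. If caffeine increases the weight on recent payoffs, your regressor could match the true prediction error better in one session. For that to bias a linear slope, though, the mismatch would have to correlate with the regressor. Can it here? A filter set to the generating values already extracts what the history says about the next payoff, leaving only fresh surprise as its error. However a participant weights earlier outcomes, their expectation cannot anticipate that surprise. An extra point of it is still an extra point of their own prediction error in either session, so imperfect learning should mainly add noise.

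That makes the separation between filter and softmax useful. Both sessions are measured against the same standard, and no shortcoming in the uncertainty or previous-choice bonus can reach the EEG analysis. If caffeine changes which arms people pick, the filter simply follows those picks. You would obtain the same regressor without fitting the choices at all.

I would go ahead with the current script and leave the filter settings fixed. On each trial, export the payoff minus the chosen arm's expected value from just before feedback, in raw payoff units, and compare the EEG slopes within participants. I am confident that the behavioural model needs no extension for this aim.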